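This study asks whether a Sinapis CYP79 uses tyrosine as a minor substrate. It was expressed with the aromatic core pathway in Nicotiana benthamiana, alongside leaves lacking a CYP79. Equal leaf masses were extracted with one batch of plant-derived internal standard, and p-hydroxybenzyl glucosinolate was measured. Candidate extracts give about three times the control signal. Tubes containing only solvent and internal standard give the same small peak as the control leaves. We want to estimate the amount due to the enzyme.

Subtraction becomes misleading when the living leaf makes the background, because an active CYP79 can suppress that production. Here the peak is equally large without any leaf, so it enters during sample processing, where the expressed enzyme cannot affect it. The host makes no detectable contribution.

We will therefore subtract the no-CYP79 mean from the candidate mean as usual and report the difference with its confidence interval, using plants as replicates. This product needs no additional enzyme control. A significant excess will support tyrosine use with the pathway supplied.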